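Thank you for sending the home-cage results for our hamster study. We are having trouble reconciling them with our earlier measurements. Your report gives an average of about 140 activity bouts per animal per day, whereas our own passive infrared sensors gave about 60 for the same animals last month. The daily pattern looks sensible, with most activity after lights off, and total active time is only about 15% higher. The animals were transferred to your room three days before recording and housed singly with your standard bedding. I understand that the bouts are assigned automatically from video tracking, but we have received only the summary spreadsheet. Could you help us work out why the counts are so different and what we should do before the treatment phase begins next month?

The likeliest explanation is that our video analysis splits activity at brief pauses that your sensors bridge, since the count has more than doubled while active time has barely changed. I suggest we check in this order:

1. Please send your sensors' bin length and bout definition. We will apply them to our tracks and see whether the counts converge.
2. We will review footage for tracking dropouts, especially during burrowing, and correct any false breaks.
3. Three days is a short settling period, so activity may really be more fragmented. We can repeat the baseline after two weeks, ideally with your sensors alongside.

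Before treatment, we should fix one bout definition and use a baseline from our room. If counts remain sensitive to the definition, total active time is the safer primary outcome.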